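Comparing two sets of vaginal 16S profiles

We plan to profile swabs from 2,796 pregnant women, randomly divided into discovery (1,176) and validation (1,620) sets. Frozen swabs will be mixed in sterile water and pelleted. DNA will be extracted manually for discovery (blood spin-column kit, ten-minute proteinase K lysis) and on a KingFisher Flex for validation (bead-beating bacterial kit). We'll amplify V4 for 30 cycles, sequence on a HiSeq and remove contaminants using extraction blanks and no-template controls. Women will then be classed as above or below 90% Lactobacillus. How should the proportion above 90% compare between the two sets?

The proportion above 90% Lactobacillus will probably be higher in the validation set, even though the true proportions should be nearly equal.

Random allocation balances the women, leaving a chance difference of up to roughly three or four percentage points. However, extraction method is completely tied to set. That would matter little if the kits differed only in total yield, but they differ in which cells they open. Lactobacilli have thick peptidoglycan walls, which ten minutes of proteinase K without lysozyme or beads breaks inefficiently. Gram-negative organisms such as Prevotella release their DNA much more readily. The discovery method should therefore tend to understate the Lactobacillus share relative to bead beating.

As an illustration, if lactobacilli were recovered half as efficiently as everything else, a community with 94% Lactobacillus would read as about 89% and change class. Women at 99% or 20% would keep their classification. The size of the gap thus depends on how many women lie near the cutoff and on their accompanying taxa, some of which are also hard to lyse. Blanks cannot correct this, because they reveal added DNA and say nothing about DNA that was never released.

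Use the bead-beating method for both sets. If that is impossible, extract split aliquots from a subset by both methods to measure how often the classification changes, before interpreting any difference as biology or failed validation.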